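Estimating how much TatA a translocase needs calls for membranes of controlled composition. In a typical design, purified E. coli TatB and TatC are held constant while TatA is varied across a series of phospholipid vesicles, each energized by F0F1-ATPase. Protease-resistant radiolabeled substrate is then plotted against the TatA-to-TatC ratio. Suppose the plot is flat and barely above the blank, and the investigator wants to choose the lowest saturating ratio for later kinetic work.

No saturating ratio can be read from vesicles that lack MPIase, because extra TatA cannot compensate for this missing glycolipid. Supply it first. Mix each preparation 4:1, on a phospholipid basis, with liposomes bearing purified E. coli MPIase and dioleoylglycerol at 25% apiece, yielding roughly 5% apiece. Three rounds of freezing, thawing and sonication, followed by 0.4 µm extrusion, complete the fusion.

Repeat the titration beside controls lacking only MPIase. Plot protected substrate over input, including uncleaved precursor, as signal removal may fail. Expect additional TatA to help only slightly.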